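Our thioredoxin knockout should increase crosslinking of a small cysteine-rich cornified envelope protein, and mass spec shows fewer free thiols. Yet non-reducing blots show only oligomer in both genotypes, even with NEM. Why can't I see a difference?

Most likely your blot has hit its ceiling. One intermolecular disulfide is enough to remove a molecule from the monomer band, so a cysteine-rich protein can already be entirely oligomeric in wild type. Further bonds within those oligomers would lower the free thiols without visibly changing their size.

I'd measure how hard they are to take apart. Remove excess NEM, then treat equal aliquots in SDS with 0, 0.1, 0.3, 1, 3, 10 and 50 mM DTT for 15 minutes at 37°C. Quench with NEM in excess over the DTT thiols, run both genotypes together, and plot monomer recovery. More heavily crosslinked protein should need more DTT. Use a 0.2 micron membrane so that you retain the small monomer.

Even a normally fully reducing dose may be only partial for a very cysteine-rich protein. If both genotypes stay oligomeric, try 1, 4, 10 and 30% beta-mercaptoethanol in sample buffer as a starting range, heated identically and loaded without quenching. Pick a dose where wild type shows both monomer and oligomer, and repeat with independent preparations.

The next possibility is that the most crosslinked material never reaches the blot, because it pellets with the debris or stays in the well. Compare matched proportions of supernatant and pellet after boiling in 2% SDS with 100 mM DTT, looking for a shift into the knockout pellet. Oligomers that survive this may still be disulfide-linked, so try stronger reduction before attributing them to transglutaminase crosslinks, which DTT cannot break. Protein fixed into mature envelopes will remain insoluble.

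Oxidation during extraction could also erase a difference if NEM penetrates too slowly. Quench a fresh sample directly in cold 10 to 20% TCA, wash with acetone, and dissolve in SDS with 50 mM NEM at pH 7. If monomer appears in wild type, use that preparation from then on.

If the genotypes still match, the missing thiols may reflect intramolecular disulfides or other modifications, since fewer free thiols alone doesn't establish more crosslinking. Differential alkylation with light NEM before reduction and heavy NEM afterward will show which cysteines are reversibly oxidized, and mass spec of non-reduced digests may then identify their partners.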